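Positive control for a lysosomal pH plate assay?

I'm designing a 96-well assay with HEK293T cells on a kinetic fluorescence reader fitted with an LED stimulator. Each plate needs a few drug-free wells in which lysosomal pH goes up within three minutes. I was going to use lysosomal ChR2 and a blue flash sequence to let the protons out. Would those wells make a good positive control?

Lysosomal ChR2 lowers pH within minutes in HEK293T cells with functioning V-ATPase, even though it conducts protons. Those wells would therefore push your control in the wrong direction.

Use the lysosome-targeted chloride pump NpHR3.0, which raises pH without drugs. Coexpress it with lysosomal pHluorin, stimulate at 594 nm and read with 488 nm excitation for three minutes. Include tag-only wells under identical illumination to confirm that your reader detects the extra brightening that marks rising pH. Once it does, make the NpHR3.0 wells your positive control on every plate.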